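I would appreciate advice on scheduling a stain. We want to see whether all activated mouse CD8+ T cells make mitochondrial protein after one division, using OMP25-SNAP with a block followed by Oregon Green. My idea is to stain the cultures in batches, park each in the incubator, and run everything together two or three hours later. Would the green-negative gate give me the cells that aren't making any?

On that schedule, the gate would capture cells with rapid turnover. Practically every once-divided cell takes the label, but some lose it through autophagy over two or more hours in the incubator.

Take each batch to the cytometer the moment its washes finish, on ice as a precaution. Bring tag-negative and freshly blocked cells, and verify that your samples are clearly brighter. Anything returned to 37°C becomes a chase, so split it between 20 nM bafilomycin A and vehicle to examine lysosomal loss. Answer your synthesis question with the immediate readings.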